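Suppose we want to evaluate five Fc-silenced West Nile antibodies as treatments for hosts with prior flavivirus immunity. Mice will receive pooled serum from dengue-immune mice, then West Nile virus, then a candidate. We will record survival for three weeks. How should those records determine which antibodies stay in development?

Each survival record comes from an antibody paired with a serum at one dose. Write it as S(antibody, serum, dose). Rejecting an antibody on one pool assumes that the last two terms cannot change the verdict.

In interferon-receptor-deficient mice with enhanced dengue-2 infection, that assumption is false. Some Fc-silenced antibodies fail against one mouse immune serum yet protect against a human one. For West Nile, this is grounds for a check, which follows in three steps.

First, dependence on serum can only show if serum varies. Titrate your pool and two or three human immune sera on K562 cells to see whether, and where, each enhances infection.

Second, dose sets the difficulty, so test each enhancing serum at its peak dilution and threefold either side. Borrow 1,000 ng/mL of candidate from dengue work as a starting point, and include strong and nonbinding controls.

Third, a neutralization assay omits the serum term, so rank on suppression of enhancement as well as neutralization.

Confirm the retained antibodies in mice. Advance those that protect with both mouse and human serum, and reserve those that protect with only one.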